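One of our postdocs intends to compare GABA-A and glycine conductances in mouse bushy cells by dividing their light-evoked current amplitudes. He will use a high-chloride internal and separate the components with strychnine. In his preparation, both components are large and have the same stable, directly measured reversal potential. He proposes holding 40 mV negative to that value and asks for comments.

His plan is sound. Amplitude ratios become biased when GABA-A and glycine currents reverse at different voltages, as they can in cochlear nucleus neurons. That finding varies between laboratories, which is why one's own reversals need measuring.

His are already measured, well resolved and equal. Both currents therefore experience the same 40 mV driving force, which drops out of the ratio. A voltage series in every cell is unnecessary. He should record as proposed and report the amplitude ratio as the conductance ratio.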